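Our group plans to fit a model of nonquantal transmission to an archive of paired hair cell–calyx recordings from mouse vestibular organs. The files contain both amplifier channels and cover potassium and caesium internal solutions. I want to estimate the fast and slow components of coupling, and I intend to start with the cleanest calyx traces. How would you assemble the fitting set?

These files arise from commands sent to a pipette, whether or not it remains sealed. In young mouse crista, an unsealed one can still elicit both fast and slow calyx components, so clean traces could have you modelling an artifact.

Inspect the unsubtracted, uncancelled hair cell records surrounding each protocol. Demand a seal beyond 100 MΩ, membrane capacity transients and voltage-gated currents, excusing the last where 4-AP was inside. Screen the caesium files too, as they may be equally vulnerable. Fit the protocols that pass, and set aside those that fail or cannot be checked.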